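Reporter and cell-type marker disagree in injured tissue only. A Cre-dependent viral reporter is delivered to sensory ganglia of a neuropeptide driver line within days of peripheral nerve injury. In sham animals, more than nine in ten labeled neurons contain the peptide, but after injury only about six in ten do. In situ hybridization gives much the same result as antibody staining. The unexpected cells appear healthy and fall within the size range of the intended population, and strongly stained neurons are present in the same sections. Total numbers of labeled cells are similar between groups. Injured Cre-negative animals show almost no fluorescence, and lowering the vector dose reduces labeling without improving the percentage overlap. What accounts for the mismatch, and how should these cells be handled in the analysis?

Most likely, correctly targeted neurons have downregulated the peptide, as substance P and CGRP neurons do after axotomy. Cre can remain after transcript and peptide become undetectable, so virus given soon after injury may still recombine, and the reporter then stays on. Unchanged counts and sizes favor this over transient Cre induction in other neurons, and the controls argue against leak.

Keep these cells in the main analysis as reporter-defined neurons, and also report results by peptide status. Excluding them would probably discard the most injured cells.

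Stain spare sections for ATF3, expecting enrichment in the peptide-negative cells, with strongly stained neighbors largely spared. Cre retention in ganglia is uncertain, so co-stain Cre and peptide at the injection time, expecting more Cre-positive, peptide-negative cells than in shams, with stable Cre totals. To confirm identity, label three to four weeks before injury and look for the same fall in overlap without added cells. If overlap stays high, suspect recruitment of other neurons and switch to inducible labeling completed before injury.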